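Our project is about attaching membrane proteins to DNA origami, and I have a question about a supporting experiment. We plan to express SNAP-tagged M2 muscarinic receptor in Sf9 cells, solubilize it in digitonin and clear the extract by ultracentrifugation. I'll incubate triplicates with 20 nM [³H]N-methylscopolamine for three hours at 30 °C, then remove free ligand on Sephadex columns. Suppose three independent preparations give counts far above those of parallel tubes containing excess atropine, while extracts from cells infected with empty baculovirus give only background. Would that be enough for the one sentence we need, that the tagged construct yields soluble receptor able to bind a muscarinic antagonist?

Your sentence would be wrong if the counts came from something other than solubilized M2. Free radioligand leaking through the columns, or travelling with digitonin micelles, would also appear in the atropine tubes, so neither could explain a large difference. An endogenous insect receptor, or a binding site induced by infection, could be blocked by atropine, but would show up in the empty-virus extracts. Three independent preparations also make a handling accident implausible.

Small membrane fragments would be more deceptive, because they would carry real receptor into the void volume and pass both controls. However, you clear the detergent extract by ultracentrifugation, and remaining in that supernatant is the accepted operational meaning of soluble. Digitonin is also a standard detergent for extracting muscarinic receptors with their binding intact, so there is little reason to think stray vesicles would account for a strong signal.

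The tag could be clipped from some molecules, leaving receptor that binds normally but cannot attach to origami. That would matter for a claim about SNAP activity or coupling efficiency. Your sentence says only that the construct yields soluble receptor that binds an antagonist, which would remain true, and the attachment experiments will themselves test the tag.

That leaves the incubation. Does your claim need 20 nM to saturate the receptor, or three hours to bring it to equilibrium? A single concentration at a single time establishes neither, and you would need to look into both before quoting a dissociation constant or a yield of active sites. You are asking only whether binding occurs. If the counts were still changing at three hours, in either direction, the ligand bound at that moment would nonetheless be on a site that atropine blocks, that stays in the supernatant and that is absent without your construct. A longer incubation could alter the size of the signal without altering any of those three findings. Likewise, if some receptor decayed at 30 °C or released ligand on the column, counts far above both controls would show that enough survived to be detected.

So yes, that outcome in three independent preparations would be enough. Run the assay as planned and write that the tagged construct yields soluble receptor able to bind a muscarinic antagonist.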